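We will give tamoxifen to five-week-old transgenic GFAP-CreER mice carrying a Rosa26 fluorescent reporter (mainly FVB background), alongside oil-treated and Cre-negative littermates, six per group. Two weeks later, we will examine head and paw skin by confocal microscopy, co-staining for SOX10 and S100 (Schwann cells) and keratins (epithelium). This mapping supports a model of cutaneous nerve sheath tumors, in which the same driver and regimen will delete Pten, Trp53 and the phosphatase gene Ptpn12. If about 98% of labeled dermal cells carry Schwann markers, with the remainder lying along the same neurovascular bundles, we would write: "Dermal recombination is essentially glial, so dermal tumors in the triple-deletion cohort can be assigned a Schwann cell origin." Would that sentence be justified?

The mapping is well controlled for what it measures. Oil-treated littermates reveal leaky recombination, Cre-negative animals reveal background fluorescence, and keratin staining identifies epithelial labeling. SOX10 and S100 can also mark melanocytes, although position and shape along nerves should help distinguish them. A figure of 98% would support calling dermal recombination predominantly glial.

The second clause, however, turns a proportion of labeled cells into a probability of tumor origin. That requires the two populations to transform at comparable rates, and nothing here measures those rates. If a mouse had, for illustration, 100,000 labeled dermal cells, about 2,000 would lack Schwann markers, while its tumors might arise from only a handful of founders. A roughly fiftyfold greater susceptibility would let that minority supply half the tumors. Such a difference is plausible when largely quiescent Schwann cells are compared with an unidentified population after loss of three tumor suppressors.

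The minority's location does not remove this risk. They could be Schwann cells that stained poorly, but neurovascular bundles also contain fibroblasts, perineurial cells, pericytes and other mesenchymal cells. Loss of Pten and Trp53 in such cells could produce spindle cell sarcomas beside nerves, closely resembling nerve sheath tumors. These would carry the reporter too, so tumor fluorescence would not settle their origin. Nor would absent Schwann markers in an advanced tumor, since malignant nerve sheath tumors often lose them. The useful step is therefore to identify the minority, which means accounting for the vascular half of each bundle. Endothelial cells are plentiful there, elongated like Schwann cells, and unrecognized by SOX10, S100 or keratin staining. Recombination in a few of them would produce exactly the remainder described, and their tumors would be vascular.

The stated facts cannot establish that this happens or how much it matters. The evidence for it is experimental and so far limited: a GFAP-CreER transgene can be active in a small share of cutaneous endothelial cells, and combined loss of these three genes can then cause angiosarcoma in nearly every mouse. This need not hold for every line, but it makes endothelium the first lineage to exclude.

I would not accept the sentence. The mapping should include CD31, with nuclear ERG to distinguish the lining from closely apposed glia and pericytes. Vessels should be searched systematically at both sites, and labeled cells reported as a fraction of endothelium, since sampling mainly the bright nerve bundles could overlook them. Tumors in the deletion cohort should then be classified by histology with both endothelial and Schwann markers. The 98% figure can be reported as a description of labeling, with no inference about tumor origin.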